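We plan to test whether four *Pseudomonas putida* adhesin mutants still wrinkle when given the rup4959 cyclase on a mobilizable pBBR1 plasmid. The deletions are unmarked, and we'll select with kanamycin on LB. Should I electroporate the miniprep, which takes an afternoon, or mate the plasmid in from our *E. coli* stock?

Your conclusions will rest on something failing to happen after you add a gene. Whenever that's so, a broken copy of the gene looks just like a host that can't respond, and selecting for resistance won't separate them. Here a damaged cyclase would leave colonies smooth, and you'd call an adhesin necessary when it might not be.

Choose mating. One laboratory reports that electroporation rearranges pBBR1 plasmids carrying rup4959 whereas conjugation doesn't, though why and how often are unknown.

Mix about 0.75 mL each of recipient, donor and pRK600 helper cultures, wash, and incubate on a filter on plain LB agar overnight at 30°C. Select with 25 µg/mL kanamycin and 100 µg/mL nitrofurantoin, then streak at least 50 exconjugants per strain, including wild type, and score at 48 hours. If a mutant is smooth, check its plasmid by digestion, cure it, mate again and score another 50. If it stays smooth, complement the deletion.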